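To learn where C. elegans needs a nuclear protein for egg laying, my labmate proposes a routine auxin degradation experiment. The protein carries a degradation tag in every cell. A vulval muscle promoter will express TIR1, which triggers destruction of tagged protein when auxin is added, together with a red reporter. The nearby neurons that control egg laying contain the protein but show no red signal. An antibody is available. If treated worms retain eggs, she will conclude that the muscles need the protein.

Her conclusion needs a map of protein loss. In the Drosophila germarium, c587-Gal4 RNA interference against piwi depletes cap cells that show no driver GFP. Whether her worm line similarly outreaches its reporter is an open question, but if it does, a neuronal defect could be blamed on muscle. She should stain the target before and after auxin, alongside tagged worms lacking TIR1. She should identify cells with independent markers and compare matching types, requiring control signal well above background. I would approve attributing egg retention to one or more of the types that lose protein.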